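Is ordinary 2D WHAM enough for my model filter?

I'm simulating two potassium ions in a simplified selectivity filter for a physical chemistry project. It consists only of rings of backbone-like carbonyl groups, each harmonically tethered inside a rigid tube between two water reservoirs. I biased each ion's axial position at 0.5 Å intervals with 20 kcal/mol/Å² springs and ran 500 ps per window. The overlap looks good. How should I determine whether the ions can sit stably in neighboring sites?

Yes, ordinary two-dimensional WHAM is appropriate.

In a real protein, short windows at a backbone-lined site deserve extra care. A side chain can influence the coordinating backbone even while pointing away from the pore. If it seldom changes rotamer, the map may lose a minimum although the ion histograms look fine. You would then map each restrained rotamer separately and calculate torsional profiles at each ion occupancy.

Your filter consists only of tethered carbonyls in a rigid tube. It has no side chains, so that mechanism cannot operate. Proceed in the normal way.

1. Drop the initial part of each window, during which the ion positions and hydration are still settling.

2. Histogram the paired positions (z₁, z₂) using bins finer than the window spacing. Confirm that neighboring windows connect in both directions, particularly over barriers.

3. Give WHAM the bias you actually applied. For U = ½K[(z₁ − a)² + (z₂ − b)²], it needs K and the centers a and b for every window, plus the temperature. Some programs omit the half, so match the conventions.

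4. Iterate until the window offsets stop changing, then calculate W(z₁, z₂) = −kT ln P(z₁, z₂). Choose a well-sampled reference arrangement as zero and mask unsampled bins.

5. Find the point where the ions occupy neighboring sites. It is locally stable if it lies in a basin with free energy rising in every direction. The lowest saddle leading out gives the escape barrier. To compare its population with another basin's, integrate exp(−W/kT) over each.

6. Repeat the analysis on successive time blocks to estimate uncertainty. Extend any windows that drift, since water in a narrow tube can take time to equilibrate.

If the basin persists across blocks and its depth clearly exceeds both kT and your uncertainty, report the adjacent pair as a locally stable state of your model.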